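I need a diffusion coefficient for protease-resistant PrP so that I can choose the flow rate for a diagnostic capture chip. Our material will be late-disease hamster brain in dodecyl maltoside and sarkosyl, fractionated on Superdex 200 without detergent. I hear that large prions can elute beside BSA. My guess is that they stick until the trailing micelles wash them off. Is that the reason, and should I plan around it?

Yes, plan around it. Some prions prepared this way do stick in the column and come out near BSA while remaining large. Release by trailing micelles is the probable explanation, but it has not been proved, and your design need not depend on it. Using albumin's radius for a large multimer would overestimate diffusion and lead you to run the chip too fast.

Not every lab gets the same result, so measure your own load and peak. Use 4–48% iodixanol velocity gradients (200,000 × g, 1 h, 4 °C), with 15–665 kDa standards and samples as dense as the top layer. Do this afresh for amplified material, which can be mostly small oligomers, and for early infection, where that is debated.

Don't take a radius from light scattering on any peak that also appears when you inject the same concentration of detergent alone, because micelles can dominate it.

The gradient supplies only a bound, so model a range of plausible sizes, shapes and densities. Choose your starting flow rate for the slowest diffusion in that range.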